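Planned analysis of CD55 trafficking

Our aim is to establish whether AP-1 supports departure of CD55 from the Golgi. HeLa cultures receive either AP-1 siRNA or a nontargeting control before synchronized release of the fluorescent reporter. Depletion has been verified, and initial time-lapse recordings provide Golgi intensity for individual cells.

Similar decay rates will not count as evidence against a role, since microtubule-dependent tubules can export unsorted cargo and conceal AP-1 loss. We will measure both groups with and without nocodazole (10 µM, from four hours before release onward), confirming that controls still export. Post-peak exponential fits will yield depleted/control time-constant ratios. A higher ratio under nocodazole will suggest a bypass and support a role in microtubule-independent export. Before calling the contribution small, we will also inspect cells without nocodazole for excess tubules carrying CD55 together with normally separate VSVG.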